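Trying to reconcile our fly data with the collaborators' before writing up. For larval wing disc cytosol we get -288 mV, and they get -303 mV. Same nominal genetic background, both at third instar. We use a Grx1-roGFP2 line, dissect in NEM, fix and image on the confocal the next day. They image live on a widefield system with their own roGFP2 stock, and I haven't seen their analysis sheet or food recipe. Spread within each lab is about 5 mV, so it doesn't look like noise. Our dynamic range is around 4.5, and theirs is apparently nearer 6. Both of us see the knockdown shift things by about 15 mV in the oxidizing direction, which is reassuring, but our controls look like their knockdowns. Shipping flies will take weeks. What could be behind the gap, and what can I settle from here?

I'd bet on the analysis, especially the midpoint, which can offset everything while preserving the knockdown effect. Ask for their spreadsheet and raw images, including calibration controls, then check these in order.

- Confirm their construct and both midpoints. An N-terminal Grx1 can lower roGFP2's midpoint, so if you both used -280 mV and theirs is unfused, recalculate yours with -290 mV, closing most of the gap. The exact offset is uncertain, but titrating both proteins side by side would check it.
- Run both datasets through one calculation, keeping each construct's midpoint. Omitting the 488 nm intensity correction, or assuming a pH 0.25 units different, could explain the whole gap. Check background subtraction too.
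- Test your fixation by comparing live and fixed discs, each with matching DTT and diamide controls. Incomplete blocking causes oxidation, so use fresh 20 mM NEM.
- Ask about their imaging timing, since roGFP2 without Grx1 equilibrates slowly, and try their food recipe.

Different optics can explain the dynamic ranges. If the gap persists, report each lab's shift from its own controls, which already replicates without shipping flies.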